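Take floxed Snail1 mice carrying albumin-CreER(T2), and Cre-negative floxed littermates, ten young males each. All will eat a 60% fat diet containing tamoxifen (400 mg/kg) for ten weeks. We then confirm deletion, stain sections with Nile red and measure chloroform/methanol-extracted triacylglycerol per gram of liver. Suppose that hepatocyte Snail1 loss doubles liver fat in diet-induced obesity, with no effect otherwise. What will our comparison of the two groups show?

I need two things for the doubling to appear: Snail1 has to be deleted, and the mice have to become obese. Deletion should be efficient. A mouse eating roughly 2.5 g of this food daily gets about 1 mg of tamoxifen, or roughly 40 mg/kg, which is a full inducing dose.

But that dose continues for all ten weeks. Tamoxifen food is unpalatable and typically causes early weight loss, and sustained exposure suppresses food intake and fat gain in males, even on a high-fat diet. Could that be a minor drag on the model? After a brief pulse and recovery it might be, but with continuous dosing in young animals I expect it to prevent most of the obesity. Giving both groups the drug makes them comparable, but removes from both the condition under which Snail1 matters.

I also wonder whether tamoxifen's own effects on hepatic lipid handling could supply a fatty liver. They could shift the baseline in both groups, but drug-induced steatosis is not diet-induced obesity, so on the stated assumption it would not reveal the genotype effect.

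I therefore expect confirmed deletion, two unexpectedly lean groups, and similar Nile red staining and triacylglycerol per gram, with a ratio near one instead of two. That would be a false negative. I would give both genotypes a short tamoxifen course, allow roughly three to four weeks for washout and weight recovery, and then feed tamoxifen-free 60% fat diet for ten weeks, checking weight and fat mass against chow-fed controls.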